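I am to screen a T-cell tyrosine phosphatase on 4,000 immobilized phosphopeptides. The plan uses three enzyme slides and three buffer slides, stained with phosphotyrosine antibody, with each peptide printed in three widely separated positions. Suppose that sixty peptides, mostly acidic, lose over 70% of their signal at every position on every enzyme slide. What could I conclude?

Patchy staining is the obvious worry, but it would hardly pick the same peptides at scattered positions on three slides. What bothers me is that I would add a whole object and attribute the outcome to one property. Its other properties come along, and can move the same readout. An extra antibiotic gene cluster in *Streptomyces* seems to work through copy number, yet one copy moved to that site can raise yield equally, possibly through location alone.

My equivalent of copy number is catalysis, and my unexamined extra is protein on the slide. If it sticks to acidic peptides and keeps antibody off, I would report a binding preference as substrate specificity.

So I could claim sixty candidates with reduced staining, but no dephosphorylation yet. Inactive mutants can give even more hits than active enzyme, and masking is only a possible explanation. I will run a catalytic mutant at matched concentration, examining shared hits in case they are trapped substrates, and probe for retained enzyme. Before naming substrates, I will take soluble top hits through a time course, quench with 1% trifluoroacetic acid, and quantify both peptide forms by HPLC.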